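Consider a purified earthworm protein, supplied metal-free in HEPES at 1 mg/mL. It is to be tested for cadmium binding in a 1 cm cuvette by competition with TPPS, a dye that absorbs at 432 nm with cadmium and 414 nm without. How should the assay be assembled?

Sites already filled with metal would be the customary worry, but this preparation has none.

Less obviously, the test assumes that the sample leaves the reporting chemistry alone. Where it does not, output can drop although the target is plentiful. Thus stained tissue gives fewer peptides for mass spectrometry when processed unwashed, probably owing to lingering eosin. Here the interference comes from the very protein under test, and could get a binder classed as inactive.

Proteins can take up the freed TPPS and lengthen its peak wavelength until release is invisible. The remedy is 0.1% SDS, which suppresses that association. Form the complex from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0, then add the SDS, followed by protein to 0.05 mg/mL. Score a rise at 414 nm with a fall at 432 nm as a hit. Check for remaining masking by adding EDTA with the protein present, which should produce the 414 nm peak.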